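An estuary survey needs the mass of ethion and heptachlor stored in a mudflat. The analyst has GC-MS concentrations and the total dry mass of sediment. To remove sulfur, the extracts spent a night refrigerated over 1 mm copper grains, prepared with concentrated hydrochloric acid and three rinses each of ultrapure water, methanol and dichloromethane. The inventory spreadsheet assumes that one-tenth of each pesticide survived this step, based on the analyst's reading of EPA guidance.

Millimeter grains are far coarser than the powder behind that guidance. Surface per gram varies inversely with diameter, which probably explains why granules spare these pesticides.

If cleanup retains a fraction R, measured concentration equals R times the original, other losses aside. Therefore, inventory = measured concentration × sediment mass / R. Here R should start near 0.85–0.9, so assuming 0.1 inflates the inventory almost ninefold.

That starting value has only been established in solvent. Before reporting, determine R in real extract as (treated spiked amount − treated unspiked amount) / amount added.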